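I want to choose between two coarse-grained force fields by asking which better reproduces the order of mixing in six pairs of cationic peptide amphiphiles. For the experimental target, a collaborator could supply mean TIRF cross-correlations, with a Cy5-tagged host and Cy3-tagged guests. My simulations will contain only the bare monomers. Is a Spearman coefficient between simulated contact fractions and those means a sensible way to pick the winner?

**Top answer:** You could end up rewarding a force field for matching label bias. In cationic C16 amphiphile fibers, giving each monomer the opposite dye shifts the mean cross-correlation and changes its distribution. A fixed host dye doesn't guarantee equal bias across pairs, so using ranks is no protection.

Ask for a target measured on bare monomers, mixed before assembly. Your collaborator should record CD near 220 nm on fully assembled fibers across compositions at 40 µM total, where clear disagreement with the composition-weighted pure signals suggests mixing. They should also dilute pure and equimolar 4 mM stocks 100-fold into D2O, ensure fibers remain, and measure each monomer's fully deuterated fraction from minutes to days by mass spectrometry, given distinguishable masses. Host and guest kinetics approaching each other suggest mixing. This yields an inferred order, so don't fit numerical contact fractions to it.

Admit the TIRF means only after both assignments have been imaged in several independent, side-by-side preparations, to see whether the swap clearly exceeds repeat variation. Choose the force field that best reproduces the qualitative unlabeled order and the coarse structure in the images.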